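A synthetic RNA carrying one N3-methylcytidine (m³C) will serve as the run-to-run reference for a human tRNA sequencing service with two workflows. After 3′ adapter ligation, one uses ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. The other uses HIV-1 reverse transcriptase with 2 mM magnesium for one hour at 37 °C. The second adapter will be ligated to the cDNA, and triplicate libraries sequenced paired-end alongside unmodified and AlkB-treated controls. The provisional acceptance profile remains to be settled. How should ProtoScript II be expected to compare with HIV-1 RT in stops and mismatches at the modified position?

Methylation at N3 blocks normal pairing of cytidine with guanine, so both enzymes should pause. The familiar expectation is that an MMLV derivative such as ProtoScript II stops, while the more permissive HIV-1 enzyme misincorporates and continues. These libraries, however, record what has become of each paused complex after a full hour.

Over that interval the template may not survive equally. HIV-1 RT has an active RNase H, which can cut the RNA beneath a stalled primer until the hybrid falls apart, turning a pause into a permanent stop. ProtoScript II has greatly reduced RNase H activity, so it can rebind an intact template and try repeatedly, helped by plentiful dNTPs. Even slow bypass could accumulate into substantial mismatched product.

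Magnesium also weakens the familiar ranking. Nucleotides chelate part of the 2 mM supplied to HIV-1 RT, and at low free magnesium that enzyme becomes more accurate and less willing to extend a mispair. Chelation affects ProtoScript II too, particularly if 1 mM means each nucleotide, and the dNTP concentration in the HIV-1 reaction is unstated. This limits confidence in the size and direction of the difference.

Library construction is unlikely to decide the comparison. Ligating the second adapter to cDNA retains both truncated and extended products, and any end preference should be reproducible for a single reference sequence. Background stops and errors are covered by the unmodified RNA, while AlkB treatment ties the signature to the methyl group.

The working forecast is therefore that ProtoScript II will show substantial readthrough, with stops comparable to or fewer than those of HIV-1 RT, and mismatches making up a comparable or larger share of all molecules reaching the site. Confidence in that ordering is only moderate, but requiring ProtoScript II to give mostly stops would risk rejecting sound runs. The provisional profile should allow both signatures for each enzyme, with separate numerical limits fixed only after the planned triplicates are read.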